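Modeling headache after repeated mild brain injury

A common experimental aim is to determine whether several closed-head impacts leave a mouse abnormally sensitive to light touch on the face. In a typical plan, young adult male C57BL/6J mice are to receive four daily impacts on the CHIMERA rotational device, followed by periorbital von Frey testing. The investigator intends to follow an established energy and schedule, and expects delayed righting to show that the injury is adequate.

An injury sufficient to prolong unconsciousness does not necessarily produce allodynia. The outcome turns on a few millimeters of placement. Six days after impacts over bregma, periorbital thresholds are about 0.8 g lower, but after otherwise identical impacts some 5 mm rostral they remain near those of shams. Because righting is delayed by nearly a minute at each site, two experiments can agree in energy, impact count and righting time and still disagree about headache-like behavior.

The head should therefore be fixed by external landmarks with bregma as the target, and contact should be verified, for example from the mark left by an inked piston. One 0.7 J midline impact is given daily for four days under isoflurane, and controls receive the anesthesia alone. An observer unaware of group measures thresholds six days after the final impact.

These conditions define where the effect is established, and other sexes, strains, species, energies or devices call for a check. Within them, the investigator should strike over bregma and diagnose allodynia from the measured difference against sham.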